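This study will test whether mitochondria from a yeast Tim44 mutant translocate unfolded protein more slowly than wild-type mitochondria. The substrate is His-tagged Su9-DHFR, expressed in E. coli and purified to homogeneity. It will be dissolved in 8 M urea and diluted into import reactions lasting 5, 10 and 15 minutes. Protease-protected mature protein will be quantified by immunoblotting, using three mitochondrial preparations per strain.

Urea denaturation will be used as planned. It can reduce import when a strong presequence such as Su9 is translated in reticulocyte lysate, probably because the treatment removes bound targeting factors. This substrate is purified from bacteria and has no lysate factors to lose, and the question requires an unfolded protein.

We will dilute it directly into energised mitochondria, matching the final urea concentration across samples. After subtracting controls without membrane potential, we will normalise protected mature signal to input and compare slopes between strains over the linear range.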